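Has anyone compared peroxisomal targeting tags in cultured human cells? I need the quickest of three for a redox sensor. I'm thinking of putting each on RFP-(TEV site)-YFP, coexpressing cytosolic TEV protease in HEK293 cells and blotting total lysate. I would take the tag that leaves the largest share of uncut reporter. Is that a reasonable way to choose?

Total lysate is the detail that catches my eye, because it discards the fragments' location. In glucose-grown budding yeast, fast and slow tags can seem equally cleaved despite clearly different images. That comes from just one reporter, blotted without quantification, and may or may not carry over to human cells.

Check with known fast and slow tags at zero, intermediate and high protease. Use part of each culture for a rapidly quenched, quantitative blot and part for confocal imaging. Measure RFP brightness in peroxisomes relative to cytosol. RFP severed before import is left outside, while imported RFP stays in even if subsequently cut, so the ratio reflects which happened first.

Back up the order without protease. In yeast, that means tagged VioE with cytosolic VioA and VioB, where better import gives less green pigment, but you would need to validate such an assay in your cells.

Use the lysate blot if its uncut fraction separates the controls in step with the images. Otherwise, give your sensor the tag with the highest RFP ratio.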